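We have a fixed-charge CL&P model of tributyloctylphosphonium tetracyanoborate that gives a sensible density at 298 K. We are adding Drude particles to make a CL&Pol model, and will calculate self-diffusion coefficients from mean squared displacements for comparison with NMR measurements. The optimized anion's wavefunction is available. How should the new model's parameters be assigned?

Diffusion follows from displacement, D = lim MSD/(6t), and displacement depends on forces between neighbors. Polarization adds dipoles μ = αE with energy −αE²/2, so a field error δE contributes an extra error of about −αE·δE. Fixed-charge runs never test this term.

CHELPG fits the exterior potential, which weakly constrains the buried boron and carbons. This plausibly explains, without proving, why its charges can cluster polarizable tetracyanoborate and slow both ions roughly four- to sevenfold.

Partition the density instead: q_A = Z_A − ∫w_A ρ dr, where w_A is atom A's share of the superposed free-atom densities. Replace each atomic dipole with nearby charges that sum to zero and reproduce it. These are atomic dipole moment corrected Hirshfeld (ADCH) charges, available in Multiwfn.

Average equivalent atoms, impose q_B + 4q_C + 4q_N = −1, and make each core and Drude sum to its ADCH value. Scale only cation–anion Lennard-Jones well depths, since also weakening like-ion attraction makes diffusion ten to twenty times too fast.

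Support is limited to room-temperature phosphonium salts, so check density, diffusion and anion–anion contacts.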